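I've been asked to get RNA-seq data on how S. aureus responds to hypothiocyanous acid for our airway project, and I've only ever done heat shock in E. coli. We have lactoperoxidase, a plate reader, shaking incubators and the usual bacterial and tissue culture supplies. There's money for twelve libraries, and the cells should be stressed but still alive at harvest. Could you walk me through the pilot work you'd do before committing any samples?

I'd find a dose that pauses growth for 30 to 60 minutes without killing.

1. Mix 1 µM lactoperoxidase with 7.5 mM thiocyanate in phosphate buffer, pH 6.6. Make five 0.75 mM peroxide additions a minute apart, add catalase, then spin-filter (10 kDa).
2. Keep it on ice, quantify with TNB (412 nm, two TNB per HOSCN), and use immediately.
3. Screen 0 to 250 µM at OD600 0.3 in LB, going higher if your strain needs it. RPMI can need much more to stall growth, so if your project requires it, screen up to 800 µM and buffer with HEPES, since potency depends on pH.
4. Confirm in flasks on three days, checking that colony counts hold steady.
5. Check merA induction by qPCR at 10, 20 and 30 minutes. Stabilise RNA immediately and bead-beat, since staph resists lysis.

Then sequence treated and mock cultures (peroxide omitted from the prep) at two times, in biological triplicate.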